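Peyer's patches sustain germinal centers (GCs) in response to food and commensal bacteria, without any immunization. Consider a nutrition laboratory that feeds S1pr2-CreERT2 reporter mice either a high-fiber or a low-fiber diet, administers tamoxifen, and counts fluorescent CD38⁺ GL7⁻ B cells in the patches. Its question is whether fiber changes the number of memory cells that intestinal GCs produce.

The fluorescent count combines two sources, because this driver continually tags activated cells that become memory without entering a GC. After protein immunization, these can make up about half of tagged memory, even with delayed tamoxifen. Both kinds occur in the gut, although their proportions may differ. Excluding unswitched cells removes real GC products, and selecting antigen binders can concentrate the unwanted kind.

Separate them by proliferation, using ZsGreen fate-mapped mice that also carry Vav-tTA and Col1a1-tetO-H2B-mCherry. Halt mCherry synthesis with 2 mg intraperitoneal doxycycline, then provide 1 g/L in water with 5% sucrose for six days. Give tamoxifen three days into this treatment and collect patches three to ten days later. Compare diets by counting ZsGreen⁺ memory cells with low mCherry, taking each animal's GC and follicular cells as the low and high standards.

Published experience is mixed, and division only approximates origin. Verify on both diets that GC cells lose the signal and that low memory is more mutated than high memory before calling it predominantly GC-derived.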